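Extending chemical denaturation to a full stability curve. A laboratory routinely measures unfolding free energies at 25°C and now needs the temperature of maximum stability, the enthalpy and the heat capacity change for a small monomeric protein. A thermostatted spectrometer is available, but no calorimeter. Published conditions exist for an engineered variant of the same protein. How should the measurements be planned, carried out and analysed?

Repeat the usual denaturation at seven or eight temperatures, add thermal melts, if reversible, to fix the upper end, and fit to the Gibbs-Helmholtz equation. Cover about 5°C to within 10 to 15°C of Tm, including several cold points, because ΔCp comes from the curvature. Treat the variant's published conditions as a starting point only, since its stability and equilibration times may differ considerably. Even one substitution, such as replacing a cysteine, can change whether unfolding looks two-state in the cold. A pilot melt at 25°C and a thermal scan with a rescan will establish the range and reversibility.

Use phosphate or acetate, whose pH changes little with temperature. Fresh urea is preferable if it unfolds the protein completely, with guanidine reserved for more stable proteins. Prepare 24 to 30 samples per melt, with at least five on each baseline, and check denaturant concentrations by refractive index. Typical protein concentrations are 1 to 5 µM for fluorescence or 0.1 to 0.2 mg/mL for CD in a 1 mm cell.

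Time equilibration at the midpoint, and confirm that unfolding and refolding reach the same signal. Cold samples may need overnight or longer, whereas hot urea samples should be read promptly to limit carbamylation. Measure temperature inside the cuvette, purge with dry gas to prevent condensation, and repeat at least the two extremes and one middle temperature independently.

Fit each melt to a two-state linear extrapolation model and check that the m-values vary smoothly. Then fit the free energies, weighted by their errors, to ΔG(T) = ΔHm(1 − T/Tm) + ΔCp[T − Tm − T ln(T/Tm)], using kelvin. Here ΔHm is the enthalpy at Tm, and maximum stability occurs at Tm exp[−ΔHm/(Tm ΔCp)]. Bootstrap the errors, as the parameters are strongly correlated. Expect ΔCp near 12 to 14 cal/mol/K per residue.

Apparent ΔG can plateau in the cold instead of falling, which biases ΔCp low. Whether this happens depends on the protein, so refit without the coldest points and compare them with the extrapolation. Keep them if they agree. If they deviate systematically beyond replicate and extrapolation error, raise the lower cutoff until ΔCp settles, and report the excluded range.

If the curvature is poorly defined or protein is scarce, run thermal melts at five or six pH values. The slope of van 't Hoff enthalpy against Tm gives an independent ΔCp.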